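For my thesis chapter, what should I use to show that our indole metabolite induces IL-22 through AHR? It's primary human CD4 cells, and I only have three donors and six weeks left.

I'd use two structurally different AHR antagonists, CH223191 and GNF351, with IL-22 protein as the main readout and CYP1A1 mRNA to show receptor activation. That fits into six weeks, and using both matters because CH223191 blocks some ligands poorly.

Activate naive CD4 cells with anti-CD3/CD28 in whichever conditions gave you the effect. If those aren't settled, start with about 100,000 cells per well and IL-6, IL-1β and IL-23 at 10 to 20 ng/mL each. Test vehicle, three metabolite doses and 100 nM FICZ, each alone and with 3 to 10 µM CH223191 or 0.5 µM GNF351, added an hour earlier. Keep DMSO matched, ideally at 0.1%. Measure CYP1A1 at about 24 hours, then IL-22 by ELISA on day four or five, alongside viable cell counts and IFN-γ to rule out general suppression.

The antagonist-only wells are essential because culture medium contains AHR agonists, so baseline IL-22 will probably fall too. You need to show that the metabolite's increase over the matching baseline shrinks. RPMI usually gives less background AHR activity than IMDM.

Spend week one ordering and freezing cells, week two on a pilot, and weeks three and four on all three donors, leaving two for repeats and writing. Use one serum lot and save the supernatants for a single ELISA run. Plot each donor separately with effect sizes, since your n is three however many wells you run.

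If a neighbouring lab already electroporates T cells with Cas9 ribonucleoproteins, add an AHR knockout using two guides and a non-targeting control, and confirm protein loss. It's stronger evidence and the best fallback if the antagonists disagree, but I wouldn't set it up from scratch now. Without it, you can fairly write that the induction is blocked by two AHR antagonists, supporting AHR dependence.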